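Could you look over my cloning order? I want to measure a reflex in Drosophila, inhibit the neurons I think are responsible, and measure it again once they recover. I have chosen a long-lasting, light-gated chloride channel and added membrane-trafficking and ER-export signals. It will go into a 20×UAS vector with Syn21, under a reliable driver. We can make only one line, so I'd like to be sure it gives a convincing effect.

Your added trafficking signals change which vector you need. They bring the channel to the surface more efficiently, so strong expression may impair the reflex before illumination and spoil your comparison. Order 5×UAS pUAST-attB at attP2 instead, omitting Syn21 as a precaution. Evidence beyond one larval circuit is thin, so first compare dark-reared, retinal-fed animals with parental and no-retinal controls. A light response alone won't validate the line. If the baseline is abnormal, exclude light leaks and reduce expression. Increase expression only if the baseline is normal and inhibition is inadequate.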